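Filtering a concentrated stock of baculovirus, a laboratory delivery vehicle, is meant to remove contaminants. It can also sharply reduce delivery of protein carried inside, probably by shearing the loose envelope, while gene delivery barely changes. A preparative step can shed weakly held material and leave the sturdy parts looking fine.

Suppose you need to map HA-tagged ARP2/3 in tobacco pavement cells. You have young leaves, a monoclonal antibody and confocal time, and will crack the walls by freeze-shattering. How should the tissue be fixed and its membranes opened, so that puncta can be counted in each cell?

Detergent, like the filter, may remove more than intended. Actin could survive as the viral genes do, while ARP2/3 escapes like the cargo, lowering your counts. A late filtration can be skipped, but antibodies need a way in, so secure the target first.

ARP2/3 can wash out of aldehyde-fixed leaf cells despite resisting 1% Triton in microsomes. The crosslinker MBS retains it, whereas substituting saponin is untested. In tobacco, treat this as a pilot.

1. Pre-fix for 20 minutes in fresh 400 µM MBS and 0.05% Triton, in PIPES buffer, pH 6.9.
2. Fix for an hour in 200 µM MBS, 0.05% Triton, 2% formaldehyde and 0.5% glutaraldehyde.
3. Wash, shatter, and permeabilise for an hour in 0.1% Triton.
4. Co-stain actin, and compare actin-positive cells with those from untagged and MBS-free controls.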